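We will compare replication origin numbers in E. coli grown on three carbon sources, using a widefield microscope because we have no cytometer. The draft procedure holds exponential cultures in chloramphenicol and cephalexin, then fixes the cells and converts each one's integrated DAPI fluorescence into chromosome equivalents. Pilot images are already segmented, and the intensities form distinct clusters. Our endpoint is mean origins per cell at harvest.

We will replace chloramphenicol with rifampicin (300 µg/ml), add cephalexin (36 µg/ml) simultaneously, and average chromosomes per cell after about four hours. Although chloramphenicol stops translation rapidly, it permits initiation for longer. The resulting extra chromosomes are completed, so a microscope sees distinct clusters even when the mean is perhaps a quarter too high. Pilot values will therefore count only as upper bounds, assuming replication finished and division stopped. Because findings vary among laboratories, we will image a split culture under both treatments for each carbon source and compare the means.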